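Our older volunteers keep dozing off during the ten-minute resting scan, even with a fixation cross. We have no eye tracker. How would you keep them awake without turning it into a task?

I'd scan them earlier and break up the ten minutes. Put rest straight after the localizer, before the structural scans have lulled them, and acquire two five-minute runs with a brief chat in between. Drowsiness often sets in within a few minutes, so go to three shorter runs if needed. Demean each run before combining them.

Book morning slots, avoid the hour or two after lunch, and allow their usual coffee. Keep the bore light and fan on, and go easy on blankets. Check that they can see the cross, with MR-safe glasses if necessary, because a blur invites closed eyes. Before each run, say, "Keep your eyes open, blink normally, and please stay awake." Some people assume that resting includes napping.

If that isn't enough, show Inscapes, a slow abstract animation designed to keep people awake and still with little cognitive demand. It does alter connectivity somewhat, so use it for everyone, and keep the cross if you must match existing data. I'd avoid button presses, which do make it a task.

After each run, ask whether they drifted off and record a sleepiness rating, bearing in mind that people underreport sleep. An MR-compatible camera, if your facility has one, shows eye closure without any tracking. Leave five spare minutes to repeat a run.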